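Why might tumour cells ignore something that helps them migrate? Give them extra exosomes, the little vesicles that cells shed, and they may move no faster, possibly because their own output already suffices. To find out, partly suppress that output and test whether added vesicles restore movement. Whenever a system has its own supply, your addition may come too late to start anything.

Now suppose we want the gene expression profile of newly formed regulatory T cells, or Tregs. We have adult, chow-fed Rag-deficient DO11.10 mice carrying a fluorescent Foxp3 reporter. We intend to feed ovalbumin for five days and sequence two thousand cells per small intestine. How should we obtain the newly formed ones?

Notice that we're assuming our stimulus is the first. If something equivalent got there earlier, old responders will be mixed with new. In place of the tumour's own vesicles, we probably have cross-reactive food or microbial antigens. Sort every fluorescent cell, and established Tregs could dilute the very changes we want.

These mice, with no ovalbumin at all, can have a higher Treg percentage among gut CD4+ cells than wild type. You'd never guess from the empty thymus or nearly empty spleen. And Helios, Neuropilin-1 and demethylation can misleadingly label those cells thymic.

Other laboratories' experience is mixed, so first measure each tissue in untreated animals, on chow and on purified diet. As with the vesicles, expect only partial suppression. If a background exists, sort naive Foxp3-negative cells, transfer them into congenically marked hosts, and feed the same base diet with or without ovalbumin. Then sequence the donor cells that have switched Foxp3 on.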